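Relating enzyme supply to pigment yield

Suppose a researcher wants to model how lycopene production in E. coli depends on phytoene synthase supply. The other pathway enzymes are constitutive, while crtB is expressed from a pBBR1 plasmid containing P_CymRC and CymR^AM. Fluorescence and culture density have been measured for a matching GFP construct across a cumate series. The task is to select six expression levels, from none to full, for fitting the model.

Restore serine 110 and alanine 171 in the repressor before selecting any levels, and preserve both P_CymRC and the gene's codon optimization. This combination tends to leak less on pBBR1 than the evolved or canonical circuit. Leaving S110G and A171V in place raises the baseline and narrows the tunable interval, so the model could lack its most informative low points.

Repeat the calibration and spread the doses across the new graded range. Compare uninduced pigment with a crtB-free strain, which supplies the true zero, because even undetectable enzyme can yield product.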